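Four hours on cold beads can be enough for a shortened Oct4 protein to degrade in lysate while the full-length version survives. It then looks like a poor binder. The proteasome may be responsible, and its inhibitor has to be present throughout.

I've also read that NAD+, a metabolite, can rise in water extracts of dried blood even in the freezer, concealing a deficiency. Surviving enzymes probably make it, and adding solvent afterwards undoes nothing. Both samples keep reacting until something stops them.

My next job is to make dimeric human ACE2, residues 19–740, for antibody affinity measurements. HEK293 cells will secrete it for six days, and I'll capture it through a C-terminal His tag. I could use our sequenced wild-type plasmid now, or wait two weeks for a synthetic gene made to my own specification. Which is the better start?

My medium corresponds to the lysate, with the enzyme supplied by the product itself. This zinc carboxypeptidase is secreted normally by insect cells but loses its C-terminal tag, probably through self-trimming. HEK293 cells might do no better, and I'd blame expression for a capture failure. Protection would have to last the whole culture.

I'll order the gene with T371W, since I don't need catalysis. Blocking the pocket preserves the tag and gives about 10 mg/L in Sf9 cells, whereas EDTA protection gives 1 mg/L or less. Those yields may not transfer, so I'll first blot small cultures of both versions with anti-ACE2 and anti-His. If trimming occurs here, the mutant should show more His signal for the same amount of ACE2.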